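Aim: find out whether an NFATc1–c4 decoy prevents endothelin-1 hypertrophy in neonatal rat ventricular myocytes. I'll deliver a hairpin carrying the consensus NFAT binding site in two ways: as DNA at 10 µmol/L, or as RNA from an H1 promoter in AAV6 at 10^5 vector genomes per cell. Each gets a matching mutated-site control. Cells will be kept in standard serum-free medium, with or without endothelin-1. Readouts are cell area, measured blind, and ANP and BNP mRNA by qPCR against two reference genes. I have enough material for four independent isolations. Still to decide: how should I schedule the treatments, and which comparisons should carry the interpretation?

A decoy must be present before endothelin-1 drives NFAT into the nucleus. The DNA hairpin needs only hours for uptake, whereas AAV6 needs days to express its RNA.

NFAT5 recognises a similar core sequence, so some could be captured too. However, its osmotic role matters chiefly under hypertonic stress, and these cells stay in isotonic medium, so that should not change the reading.

I will transduce the day after plating and allow about 72 hours, with the final 24 serum-free. DNA hairpins will go onto parallel wells about four hours before stimulation. All wells will then receive 100 nmol/L endothelin-1 or vehicle together, with RNA collected at 24 hours and area measured at 48.

The key comparison is the endothelin-1 response with decoy versus its matching mutated control, tested as a decoy-by-stimulus interaction separately for each delivery method. Isolation is the replicate (n = 4) and blocking factor. Prevention means that area, ANP and BNP rise with the mutant but stay near an unchanged baseline with the decoy.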